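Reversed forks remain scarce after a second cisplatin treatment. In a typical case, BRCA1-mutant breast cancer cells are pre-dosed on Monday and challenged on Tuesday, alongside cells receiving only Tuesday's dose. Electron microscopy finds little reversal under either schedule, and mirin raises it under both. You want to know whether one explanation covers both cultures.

Similar rescues can have different causes. Singly treated cells may degrade reversed forks, while pre-dosed cells may reprime through PRIMPOL and seldom form them. Besides protecting regressed arms, mirin lowers detectable gaps and may favor reversal, so repeating the mirin comparison will not separate these possibilities.

Check degradation directly under both schedules. Give IdU for 20 minutes and CldU with cisplatin for 60 minutes, then measure IdU lengths on two-color fibers. Expect the challenge alone to shorten them by roughly 30%, which mirin should prevent.

Then repeat the microscopy on both schedules without mirin, including a BRCA1-corrected line. Because its reversed forks are protected, a decline after pre-dosing points to reduced formation. Replicate well, as the decline may be modest. Count daughter-arm gaps away from the junction too.

Diagnose degradation wherever mirin rescues both tract length and reversal. Favor suppressed formation where tracts are intact, gaps rise and corrected cells lose reversal. In that case, PRIMPOL depletion should restore degradation.

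Fibers cannot exclude short resection, and redirection by mirin remains a hypothesis.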